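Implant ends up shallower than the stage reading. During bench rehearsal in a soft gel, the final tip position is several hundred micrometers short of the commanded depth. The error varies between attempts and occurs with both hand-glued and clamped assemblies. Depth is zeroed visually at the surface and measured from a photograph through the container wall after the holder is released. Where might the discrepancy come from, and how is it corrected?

My best bet is that the implant is being pulled back during release, with gel dimpling adding to the shortfall. Seeing it with both mountings makes slip in the holder less likely. Photograph one insertion at contact, at full depth, after a two-minute wait and after release, keeping the tip, surface and a fixed container mark in view. That should separate these causes.

1. If the tip rises on release, the holder or shuttle is dragging it, or the cable is springing back. Leave a slack loop, anchor the implant before letting go, and let any temporary adhesive dissolve fully. Withdraw a shuttle slowly at first, around 10 µm/s.

2. If the surface is depressed at full depth, some travel went into deforming the gel, which can carry the implant back up as it recovers. Sharpen the tip, insert more slowly and wait a few minutes, then advance the remaining distance before release. In agarose, a blunt or thick tip can open conical cracks and keep compressing the gel ahead, so penetration lags travel. This varies between setups and friction also drags gel down, so if the lag persists, film with DiI to look for cones and check withdrawal force for friction.

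3. If the tip is short throughout without dimpling, suspect the zero. A meniscus or water film can easily make contact appear a few hundred micrometers early. Wick off standing liquid and zero with a side camera or the first force change on a balance beneath the gel.

4. If the error scales with depth, check the photograph. Curved walls and oblique views distort distances, so use a flat-sided cuvette, view it square on and calibrate with a scale in the gel at the implant's plane. Make sure the shank is straight and vertical from both sides.

If none of these accounts for it, command the same move in air against a scale, watching both holder and implant for backlash or slip. Always approach zero moving downward.

Add a fixed overshoot only once about ten insertions show a repeatable offset, and recheck it in tissue. A depth mark on the shank is a useful fallback because you can read it against the surface after release.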